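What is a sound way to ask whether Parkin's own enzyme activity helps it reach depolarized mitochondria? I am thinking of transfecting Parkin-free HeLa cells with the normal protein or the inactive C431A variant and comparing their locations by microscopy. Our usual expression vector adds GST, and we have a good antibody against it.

The usual approach takes whichever tag is handy, but GST hides the very defect you are testing. Normally, efficient recruitment requires Parkin to lay down ubiquitin that becomes further docking sites. With GST or Ash attached, inactive C431A collects on mitochondria regardless, by binding phospho-ubiquitin. Clustering of the tags is the suspected reason. Save that behavior for catching fleeting E2 enzyme binding, using Ash-C431A with an Azami-Green-tagged E2.

For your question, give both proteins only HA or EGFP, and compare them after 3 hours in 10 μM valinomycin or DMSO.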